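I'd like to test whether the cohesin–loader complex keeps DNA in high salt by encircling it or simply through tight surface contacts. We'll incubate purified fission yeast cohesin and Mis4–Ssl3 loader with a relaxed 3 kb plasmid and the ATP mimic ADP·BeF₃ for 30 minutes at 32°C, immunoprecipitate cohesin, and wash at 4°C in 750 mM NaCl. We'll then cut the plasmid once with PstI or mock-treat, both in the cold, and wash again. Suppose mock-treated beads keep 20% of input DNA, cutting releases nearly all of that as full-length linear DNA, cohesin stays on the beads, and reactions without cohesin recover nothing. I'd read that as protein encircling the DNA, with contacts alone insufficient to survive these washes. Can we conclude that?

For this reading to hold, the retained DNA must depend on cohesin, and cutting must release it by providing free ends, with nothing else relevant changed. The empty recovery without cohesin establishes the first point, so I need to consider what else PstI treatment could do.

It could degrade the DNA or strip cohesin from the beads, but the product is full length and cohesin stays put. The digestion buffer or extra incubation could let ADP·BeF₃ or the loader dissociate, but the mock shares those conditions and keeps its DNA. Cutting could also remove supercoils that a binding surface prefers. However, this plasmid starts relaxed, and at 3 kb, about twenty persistence lengths, it has little bending strain. Locally, the circle and the linear molecule should look alike to a protein.

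Could PstI destroy or compete for the binding site? That would require nearly every complex to sit at one restriction site in 3,000 base pairs, which is implausible for a complex with so little sequence specificity.

The assumption I trust least is that a surface grip would be indifferent to ends, especially since ADP·BeF₃ favours a tightly clamped state. A static grip strong enough to survive the washes would keep the linear DNA too, yet that DNA leaves. A sliding grip could lose DNA from an end, but it would have to slide freely while preventing sideways escape throughout washing in 750 mM NaCl, where electrostatic attraction is heavily screened. That is the behaviour of an enclosure.

The experiment doesn't identify which subunits form that enclosure, or show that it matches the product of ATP hydrolysis, but the proposed reading claims neither. The 20% recovery simply defines the population being described.

Given those results, I would conclude that the retained DNA is encircled by protein and that contacts alone are insufficient to survive these washes.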